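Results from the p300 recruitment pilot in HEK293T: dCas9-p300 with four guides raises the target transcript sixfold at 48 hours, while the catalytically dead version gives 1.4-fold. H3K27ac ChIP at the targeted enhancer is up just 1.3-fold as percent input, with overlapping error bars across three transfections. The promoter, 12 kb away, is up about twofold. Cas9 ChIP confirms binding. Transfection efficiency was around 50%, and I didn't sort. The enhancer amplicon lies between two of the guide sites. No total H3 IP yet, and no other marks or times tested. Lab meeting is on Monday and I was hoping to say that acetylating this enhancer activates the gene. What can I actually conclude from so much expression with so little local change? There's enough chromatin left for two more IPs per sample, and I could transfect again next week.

On Monday, say that recruiting p300 to this enhancer activates the gene, largely through its catalytic activity. You haven't shown that enhancer acetylation is responsible, since p300 also acetylates other proteins and the promoter gain could follow transcription.

Your ChIP may well underestimate the change. Bound dCas9 can displace nucleosomes between the guides, and with half the cells transfected, 1.3-fold could mean about 1.6-fold, though it's still within noise.

First, run your existing ChIP DNA with primers 0.5 to 2 kb either side of the guides. Spend the two IPs on total H3, to reveal nucleosome loss, and H3K18ac, another major p300 product.

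Next week, sort or select the cells and sample at 12, 24 and 48 hours alongside dead p300 and nontargeting guides, to see whether acetylation precedes expression.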